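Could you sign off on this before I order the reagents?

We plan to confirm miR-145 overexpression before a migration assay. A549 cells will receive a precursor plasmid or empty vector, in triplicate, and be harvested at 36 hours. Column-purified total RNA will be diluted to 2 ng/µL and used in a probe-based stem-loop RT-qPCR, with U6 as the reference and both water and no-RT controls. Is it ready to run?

Start with what your controls can see. One group receives many copies of the very sequence being measured, and your test for carryover is to withhold an enzyme. That kind of test misses any contaminant whose signal also depends on the enzyme.

Here the contaminant would be plasmid, which columns let through. The empty vector lacks the insert, so it cannot reproduce that background. You could overestimate expression, then take unchanged migration to mean that miR-145 does nothing, when little was ever made.

So the plan needs an addition. Precursor-encoding DNA can score in stem-loop assays even with a probe, and mostly in a reverse-transcription-dependent way, probably because the enzyme copies it. Clean no-RT wells do not rule it out.

Before diluting, treat 5 µg RNA with 4 units of RNase-free DNase I in 20 µL, with buffer and RNase inhibitor, for an hour at 37°C. Inactivate at 75°C for 10 minutes with 5 mM EDTA, and remeasure. Since the error varies between assays, reverse transcribe a mock-treated aliquot too. A U6-normalised Ct that rises by two cycles after digestion would mean roughly fourfold inflation. Report the treated value.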